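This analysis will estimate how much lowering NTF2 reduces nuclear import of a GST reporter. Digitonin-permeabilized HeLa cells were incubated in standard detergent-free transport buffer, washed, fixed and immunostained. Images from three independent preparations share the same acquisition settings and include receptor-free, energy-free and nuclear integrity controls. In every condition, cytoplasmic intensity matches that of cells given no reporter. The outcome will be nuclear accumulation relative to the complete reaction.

Import measurements become misleading when cargo stays attached to cytoplasmic remnants after washing, which is when 0.01% Triton X-100 in the reaction can help. Here, adding reporter leaves cytoplasmic intensity at the blank level. There is no appreciable bound cargo to remove, so we will keep the buffer and analyze the existing images.

We will outline nuclei using the DNA channel and measure at least 30 per condition in each preparation, with condition labels hidden. Overlapping nuclei and those cut by the image border will be excluded. From each mean nuclear intensity, we will subtract the mean for nuclei given no reporter. We will not divide by corrected cytoplasmic intensity, because it is close to zero.

For each preparation, the low-NTF2 mean will be divided by the complete-reaction mean. We will report all three values and their average, treating preparations as the replicates. Interpretation requires the usual controls to pass: nuclei must be intact, and accumulation must depend on receptor and energy.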